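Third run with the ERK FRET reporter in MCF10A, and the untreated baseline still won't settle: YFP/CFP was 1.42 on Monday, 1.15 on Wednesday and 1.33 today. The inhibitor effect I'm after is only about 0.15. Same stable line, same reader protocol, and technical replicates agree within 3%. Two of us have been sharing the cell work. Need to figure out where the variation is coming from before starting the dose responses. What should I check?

My best bet is that the cells are handled differently before each read. Tight replicates point to something affecting the whole plate, and ERK in MCF10A is very sensitive to culture history. Check these in order:

1. Feeding and medium. Fresh EGF or horse serum activates ERK, while spent medium lets it fall. Share one batch, use single-use EGF aliquots, and fix the interval between feeding and reading.
2. Density. Crowding suppresses ERK, so seed counted cells from subconfluent flasks and read at about 70% confluence.
3. Time out of the incubator. Temperature and pH shift the ratio. Equilibrate for 30 minutes at 37°C with CO2 or HEPES.
4. Background and gain. Use phenol red-free medium, subtract parental cell wells from each channel, and make sure gain isn't automatic.

Compare notes on the three runs, then each seed half a plate from one flask using your usual routines. Include wells given 1 µM trametinib for an hour, and repeat on another day. If that floor holds while the baseline moves, the variation is biological. If both move together, suspect the measurement.

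For the dose responses, read each well before dosing and normalize to vehicle and trametinib on every plate. If the baseline still wanders, remove serum, EGF and insulin for four hours, then add back a fixed EGF dose.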